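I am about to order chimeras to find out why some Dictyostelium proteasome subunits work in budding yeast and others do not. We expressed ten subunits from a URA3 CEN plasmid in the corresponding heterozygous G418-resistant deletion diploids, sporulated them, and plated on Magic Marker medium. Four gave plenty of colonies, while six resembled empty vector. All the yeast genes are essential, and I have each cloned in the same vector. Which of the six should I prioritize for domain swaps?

Hold the order until you have dissected tetrads for all six, because you could otherwise spend months repairing a subunit that already works. Haploid-selection plates may miss around one real complementation in three. Partial rescue can disappear among background colonies, although the cause of the misses is not settled, and even a yeast gene can fail this test. A good native control plate shows only that strong rescue is detectable.

1. Confirm that the haploids from your four positives need their plasmids by testing them on 5-FOA. You can then accept them, bearing in mind that the false-positive rate is poorly known.
2. Sporulate the other six, each with its empty-vector and native-gene controls. Dissect onto nonselective medium so that all four spores can be scored, and incubate for about a week.
3. Count the colonies in each tetrad. Empty vector should yield no more than two. Rescue yields some tetrads with three or four, and three is sufficient because some spores receive no plasmid.
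4. Replica-plate everything, however small, onto G418, medium lacking uracil, and 5-FOA. Rescued spores are G418-resistant, Ura-positive, and unable to grow on 5-FOA.
5. Count the G418-sensitive, Ura-positive spores, which estimate how many deletion spores received the plasmid. Start with twenty tetrads and keep going until this count is about fifteen.
6. Write "complements" when rescued spores recur, and add "partial" if they are consistently smaller than native-gene rescues. Write "does not complement" when adequate dissection gives none and the native control rescues. Leave the subunit unresolved if that control fails or empty-vector deletion spores survive.
7. Tabulate plating and dissection separately. The miss rate rests on limited evidence and other labs report mixed results, so check whether the assays disagree in your hands.

Design swaps for the confirmed negatives. Check their expression and localization first, since those, or codon differences, could explain failure without any difference in function.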